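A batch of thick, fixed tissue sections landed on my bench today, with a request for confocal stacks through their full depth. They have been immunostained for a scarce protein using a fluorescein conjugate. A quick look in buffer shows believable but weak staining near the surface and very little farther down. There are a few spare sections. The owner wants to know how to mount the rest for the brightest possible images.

I need to match the refractive index while sacrificing as little fluorescence as possible. My reflex is RIMS, which would do for a strong label. However, fluorescein is a xanthene, and the iohexol that makes up most of RIMS dims that family increasingly as its concentration rises. Related iodinated contrast agents also cost signal. Antifade is unlikely to help, since the loss does not appear to come from faster bleaching.

Better to cut iohexol to 32% w/v and recover the index with 25% w/v 2,2'-thiodiethanol and 20% w/v N-methylglucamine, brought to pH 7-8 with hydrochloric acid. This is OPTIClear, with an index of 1.47-1.48. I will gently agitate washed sections in at least triple their volume for about six hours at 37 °C, then mount in that solution and image straight away.

This only reduces the dimming, so the spares must tell me what remains. I will divide background-subtracted surface intensity in medium by its earlier value in buffer, at unchanged settings, and check the deepest plane too. Afterwards, everything goes back into PBS.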